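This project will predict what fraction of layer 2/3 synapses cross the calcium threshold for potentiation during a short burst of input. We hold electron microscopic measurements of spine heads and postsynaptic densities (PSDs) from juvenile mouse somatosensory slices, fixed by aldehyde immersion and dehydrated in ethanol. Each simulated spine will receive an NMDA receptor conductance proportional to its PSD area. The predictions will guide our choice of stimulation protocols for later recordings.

The predicted fraction depends on PSD area relative to head volume, so we will first calibrate these two structures separately. Our processing can shrink heads without altering PSDs. Raw dimensions could inflate concentration changes about 1.8-fold and push too many spines over threshold. Uniform enlargement would restore volume but overstate conductance by about half, and a whole-tissue factor could be wrong for both structures.

1. We will divide tissue from additional mice so that each contributes to both our chemical protocol and high-pressure freezing with freeze-substitution. Freezing will occur within minutes of dissection. Layer, resin and section orientation will be matched.
2. We will sample about 300 random profiles per preparation, accepting those with a PSD, an apposed vesicle-filled bouton and no mitochondria. We will record head cross-sectional area and PSD length along its curve.
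3. We will select the multiplier k for fixed head areas that minimizes χ² against the frozen distribution. Assuming isotropic shrinkage, S = √k. PSD lengths will have their own comparison.
4. We will scale head lengths by S, areas by S² and volumes by S³. Pilot runs will use 1.22, 1.49 and 1.81, respectively, with PSDs unchanged. Necks will not receive these factors, because they may be thinner in frozen tissue.
5. We will accept a single head factor only if the distributions overlap across their full range, and we will compare estimates between animals.
6. We will calculate the fraction crossing threshold with both raw and calibrated geometry, and favor stimulation protocols that succeed under both.

The pilot factors rest on little evidence, and findings differ among laboratories, so our own calibration will take precedence. They may not apply at all to perfused adult cortex. Since slicing can swell tissue, we will describe the final dimensions as near-native.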